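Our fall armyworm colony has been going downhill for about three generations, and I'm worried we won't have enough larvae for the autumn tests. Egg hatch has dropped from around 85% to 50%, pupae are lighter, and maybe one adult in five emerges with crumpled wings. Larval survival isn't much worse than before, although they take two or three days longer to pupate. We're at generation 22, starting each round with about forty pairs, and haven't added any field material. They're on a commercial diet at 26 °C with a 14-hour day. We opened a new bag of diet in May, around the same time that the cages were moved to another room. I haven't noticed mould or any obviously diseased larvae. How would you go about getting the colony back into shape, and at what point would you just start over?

My first suspect is the diet. Crumpled wings with slow growth and light pupae are typical of a shortage of linolenic acid, which oxidises in old or warmly stored mix. Get a different lot and keep it sealed and cold. Meanwhile, try adding 2 to 3 mL of fresh food-grade linseed oil per litre.

Next is the room, since dry air reduces hatch and hampers emergence. Put a logger beside the cages and aim for 60 to 75% humidity. Inbreeding may contribute, but fits the timing less well.

- Split neonates from the same egg masses between the May diet and a new lot in both rooms, about 50 per combination. Pupal weights and wings should separate the causes within a month.
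- Dissect twenty spent females for spermatophores, since poor mating could explain the hatch.
- Check crushed adults for microsporidian spores at 400× under phase contrast, because infected larvae can look normal.

Rebuild from at least 100 healthy pairs, taking eggs from many females.

I'd start over if you find microsporidia, or if hatch remains below about 70% after two generations with fresh diet and good humidity. Since that takes two months, order eggs from an established colony now and rear them separately to cover autumn, checking their baseline response before pooling results.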